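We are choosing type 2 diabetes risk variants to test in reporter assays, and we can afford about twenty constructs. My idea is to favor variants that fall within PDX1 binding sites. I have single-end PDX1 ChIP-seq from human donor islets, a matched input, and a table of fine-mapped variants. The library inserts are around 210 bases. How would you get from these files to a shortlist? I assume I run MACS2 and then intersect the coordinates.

Your shortlist depends on which peaks you accept, because an intersection treats a faint false peak just like a strong real one. Before spending constructs, find out whether your input improves the calls.

With an input, MACS2 stops using the nearby 10 kb of ChIP for local background and uses the input instead. If its coverage understates the ChIP background, you can get several times as many peaks, and many chance overlaps with variants. I would proceed as follows.

1. Use `--nomodel --extsize 210` throughout, since too short an automatic estimate can also generate extra calls.
2. Make two lists at `-q 0.05 -g 2.7e9`, differing only in whether you supply `-c input.bam`. If you also have IgG, make a third. Strip blacklisted regions from each.
3. Compare their sizes and overlap, taking a severalfold rise with a control as a warning.
4. Rerun with `-q 0.01`, then with `-g 2.45e9`. Big shifts mean many calls barely qualify.
5. Spend most of your effort on the peaks the runs disagree about, scoring each run's unique set apart from the shared set. Measure summit height against flanking ChIP coverage, and PDX1 motif frequency against random regions matched for length and GC content. Whole-list statistics let good peaks cover for bad ones.
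6. If the input mostly contributes flat, motif-poor regions, work from the no-control list after discarding sites with clear matching input pileups. If it mostly clears artifacts or contributes credible peaks, use the input list.
7. Confirm binding at established targets such as INS, and save every count for your methods section.

Only then should you intersect the variants, viewing the coverage at each candidate before ordering it.

This behavior has been documented only narrowly, so your islet input may prove fine. You would also still want good input for broad marks or a cell line with amplifications.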